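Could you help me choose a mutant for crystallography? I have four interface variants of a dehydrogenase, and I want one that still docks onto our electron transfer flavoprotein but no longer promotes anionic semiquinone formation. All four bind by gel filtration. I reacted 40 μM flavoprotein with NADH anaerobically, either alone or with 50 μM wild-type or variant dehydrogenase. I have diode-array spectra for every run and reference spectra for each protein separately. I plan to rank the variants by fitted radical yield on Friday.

Base the ranking on radical counts from electron paramagnetic resonance (EPR). Docking can lower the semiquinone's absorbance while increasing the amount formed, and your separate references would read that dimming as less radical. You could end up crystallizing a fully active variant.

The error is ΔA/(Δε × path length). With a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a loss of 0.03 over 1 cm conceals 5 μM, an eighth of your flavoprotein.

1. Make semiquinone by adding dithionite anaerobically until the 377 nm peak is at its highest.

2. Mix it with each dehydrogenase at your assay concentrations, adding no more reductant. Compare each spectrum with the dilution-corrected sum of its components, and time any change by stopped flow. A fast drop without dehydrogenase reduction points to binding, provided EPR shows that the radical survived.

3. Record frozen EPR spectra of 5–80 μM semiquinone standards at identical, nonsaturating settings. Plot double integral against concentration. If conversion is incomplete, calibrate with an independent spin standard.

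4. Freeze matched endpoints with no partner, wild type and each variant, and quantify them on that calibration. This step decides your ranking. Account for resting-protein signals, and exclude lines much narrower than the expected 13–15 G.

5. Cross-check against the charge-transfer band near 650 nm. Radical should equal 2 × fractional decay × flavoprotein concentration if every molecule first forms that complex and each decay gives two semiquinones. Electron transfer to the dehydrogenase would alter this balance.

Confirm that wild type raises the EPR yield, then choose the variant closest to the partner-free value. These endpoints will not rank formation rates.

Evidence for the optical effect comes from just one protein pair, so let step 2 tell you its size and direction for each variant. Wherever mixed and summed spectra match for all relevant redox states, you can keep your fits.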